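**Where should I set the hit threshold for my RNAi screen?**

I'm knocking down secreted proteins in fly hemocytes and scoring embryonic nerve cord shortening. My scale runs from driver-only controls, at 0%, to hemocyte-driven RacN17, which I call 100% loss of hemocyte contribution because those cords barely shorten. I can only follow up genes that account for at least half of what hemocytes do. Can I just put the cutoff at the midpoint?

Replace your 100% reference first. RacN17 strands hemocytes in the head, where collagen IV keeps accumulating. The embryos get gut hernias, twisted or deformed cords and a stronger block than hemocyte loss causes, so your midpoint could reject real hits. Use a serpent mutant that makes no hemocytes, confirming early and late that even the head is empty. With S = length lost/initial length, score each gene as [S(control) − S(RNAi)]/[S(control) − S(hemocyte-free)] and cut at 0.5. Evidence is too thin to rescale RacN17 values, so measure the new reference alongside your old one.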